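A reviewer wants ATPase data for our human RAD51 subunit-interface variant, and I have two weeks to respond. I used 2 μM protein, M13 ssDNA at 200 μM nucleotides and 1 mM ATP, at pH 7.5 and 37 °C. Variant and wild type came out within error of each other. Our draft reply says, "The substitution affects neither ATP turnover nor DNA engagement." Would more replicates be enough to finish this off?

Spend the time on a DNA series, because replicates at 100 nucleotides per protomer cannot support either claim. Wild-type RAD51 loses activity once ssDNA exceeds its optimum. Your control may therefore be slowed enough to hide a turnover loss approaching half.

In week one, cut DNA to 6 μM nucleotides, or 3 per protomer, and also run 0, 2, 4, 8, 12, 20 and 60 μM for both proteins. Leave protein and ATP unchanged. Confirm where wild type peaks in your buffer, then overlay the absolute rates.

A variant peak lying to the right suggests defective binding or assembly. That calls for fresh concentration measurements, an independent binding test and publication of both curves. A shorter peak in the same place, which added DNA cannot lift, argues against poor binding as the cause.

In week two, if the optima agree, use that ratio for triplicate ATP series from 5 μM to 1 mm. Fit v = kcat[E][ATP]/(Km + [ATP]), since saturating ATP conceals Km changes. State the DNA-to-protein ratio in your reply.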